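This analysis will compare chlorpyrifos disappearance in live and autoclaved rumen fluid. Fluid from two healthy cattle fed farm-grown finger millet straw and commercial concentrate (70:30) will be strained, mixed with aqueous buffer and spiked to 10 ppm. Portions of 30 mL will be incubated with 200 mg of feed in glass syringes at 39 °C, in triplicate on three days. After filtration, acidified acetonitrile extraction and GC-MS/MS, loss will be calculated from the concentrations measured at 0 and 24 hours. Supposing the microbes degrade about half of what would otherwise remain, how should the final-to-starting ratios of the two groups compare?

A chlorpyrifos molecule entering buffered rumen fluid is poorly soluble and strongly hydrophobic. Over minutes to hours it moves onto feed, microbial cells and other surfaces. At filtration, it may be discarded intact with those solids, so the measured concentration can fall substantially without any metabolism. However, it meets the same feed, glass and filter in the autoclaved group, and dead biomass also binds it. With roughly proportional partitioning, this loss multiplies both final-to-starting ratios by a similar factor, as does any slow chemical hydrolysis.

Autoclaving does denature proteins and break cells, so the molecule will not meet identical surfaces in both groups. A constant difference in recovery cancels when each group is divided by its own starting value. Only a difference in how recovery changes over the day survives, and it would need to approach twofold to erase or imitate the proposed effect. With the same solids present, a smaller distortion is more likely. Extracting a few whole, unfiltered syringes would check this.

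The spike could also be joined by residues from the straw, concentrate or fluid. Each syringe receives about 300 µg, whereas 200 mg of feed carrying even 1 mg/kg would add only 0.2 µg. Fluid from cattle eating that feed should also contribute little, and the measured starting concentration includes any background. Residues are therefore far too small to matter.

The live group's final-to-starting ratio should be about half the autoclaved group's, although both may be well below one. For illustration, an autoclaved ratio of 0.4 would go with a live ratio near 0.2. The microbial share is estimated as one minus the live ratio divided by the autoclaved ratio, giving about 50%.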